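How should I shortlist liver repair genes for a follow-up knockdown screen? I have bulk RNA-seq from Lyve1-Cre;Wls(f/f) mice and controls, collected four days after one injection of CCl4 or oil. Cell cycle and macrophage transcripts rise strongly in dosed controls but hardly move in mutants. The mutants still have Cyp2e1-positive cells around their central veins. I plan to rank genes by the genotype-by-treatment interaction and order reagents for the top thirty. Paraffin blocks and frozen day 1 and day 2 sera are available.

Test those sera before ordering anything. Mice lacking endothelial Wls at dosing can have no detectable CCl4 injury, even with Cyp2e1-positive cells remaining. Without cell death, there is little reason to recruit macrophages or replace hepatocytes. Your interaction term would then rank general responses to damage, whether or not they depend on Wnt during repair.

1. Measure ALT/AST in all four groups, and stain the blocks with H&E and for F4/80. Judge each genotype against its own oil group, then compare the dosed groups. Include the day 1 sera, because the evidence for protection is slim and does not exclude transient injury. Low glutamine synthetase or Cyp2e1 cannot establish damage, since deletion lowers both.
2. If the mutants are at baseline, stop using this contrast to select repair genes. Adding ALT as a covariate will not rescue it, because you have no injured mutants. If they are only less injured, the contrast still mixes injury with repair.
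3. Build a new cohort using Cdh5-CreERT2;Wls(f/f) and Cre-only mice. Administer CCl4 or oil on day 0, and only then give everyone tamoxifen daily for three days.
4. Require similar day 2 ALT/AST increases in the dosed groups, with supporting histology and perivenous macrophages on days 3–5.
5. Collect RNA and sections near days 5, 7 and 15. Track glutamine synthetase, Cyp2e1 and E-cadherin to place each sample in its recovery. Controls should be almost normal after a week, and E-cadherin spreading indicates a defect only if it persists.
6. Now rank the interaction, using the oil groups to account for deletion alone, and choose your thirty candidates.

Repeat the injury check for any other zonation mutant you use for validation. Stellate Rspo3 loss gives partial protection, whereas endothelial Rspo3 loss leaves injury unchanged, so weakened pericentral staining will not tell you which datasets are comparable.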